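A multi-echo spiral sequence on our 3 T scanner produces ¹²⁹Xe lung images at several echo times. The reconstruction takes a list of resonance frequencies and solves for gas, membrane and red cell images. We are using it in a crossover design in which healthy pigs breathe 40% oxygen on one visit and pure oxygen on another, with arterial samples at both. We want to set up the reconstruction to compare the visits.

Each echo is a sum of three rotating signals. Ignoring decay, a voxel gives

S(tₙ) = Σₖ Aₖ exp(2πi fₖtₙ),

where Aₖ and fₖ are each compartment's amplitude and frequency. Least squares recovers the amplitudes correctly only if the frequencies are right. An error δf leaves an unmodeled phase of 2π × δf × tₙ, which assigns signal to the wrong image.

One frequency list might seem sufficient, since hemoglobin is saturated at both visits. Yet pig red cells resonate lower with increasing oxygenation, contrary to human cells, and saturation does not appear to end the decline. Expect about 2 ppm less on pure oxygen. At 3 T that is about 70 Hz, or 25° of error per millisecond. The membrane frequency holds steady, so a global frequency correction cannot repair it.

Therefore, build a list for each visit. Keep the membrane near 197 ppm and start the red cell entry at 208.8 − 0.01 × (P − 180) ppm, where P is arterial oxygen pressure between about 180 and 390 mmHg. This relation is preliminary and specific to healthy pigs, so refine it with a spectrum and blood gas from every visit.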